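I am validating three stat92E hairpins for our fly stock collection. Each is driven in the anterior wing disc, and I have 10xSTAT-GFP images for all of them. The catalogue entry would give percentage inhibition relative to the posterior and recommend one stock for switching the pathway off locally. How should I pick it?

Those percentages would flatter the hairpins, and your winner could disturb the tissue next door. Losing Stat92E releases the brake on Unpaired expression, and the surplus ligand drives posterior signalling above normal, sometimes producing ectopic wing. Score each compartment against its counterpart in separate, identically imaged discs without a hairpin, and list both values. For local inhibition, recommend Domeless lacking its intracellular domain instead. It may inhibit less strongly, but it holds on to the ligand and so spares the neighbours.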